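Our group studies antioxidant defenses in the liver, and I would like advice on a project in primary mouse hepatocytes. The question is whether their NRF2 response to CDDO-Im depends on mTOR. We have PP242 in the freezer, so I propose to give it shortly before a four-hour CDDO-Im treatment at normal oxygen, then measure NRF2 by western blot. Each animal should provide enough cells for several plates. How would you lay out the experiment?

Build it around several ways of inhibiting mTOR. In HEK293T cells at normal oxygen, PP242 stops drug-induced NRF2 accumulation, yet Torin1, rapamycin, and serum and amino acid deprivation do not. PP242 by itself can therefore suggest a requirement that the others do not support. Findings vary between labs, and whether the pattern extends to hepatocytes is unsettled, so test for it in yours.

1. Divide each preparation among vehicle, your usual PP242 dose, 250 nM Torin1, 20–100 nM rapamycin, and serum and amino acid deprivation. Torin1 is the most valuable comparison because it inhibits the active site, as PP242 does. Rapamycin and starvation can inhibit incompletely.

2. Give every condition four hours with or without CDDO-Im, holding oxygen constant. Repeat with independent preparations.

3. Blot NRF2 and a loading control. Include phospho-S6K1 and phospho-4E-BP1 for mTORC1, and phospho-AKT Ser473 for mTORC2. Losing these signals confirms inhibition without showing that it caused any NRF2 change.

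4. Divide NRF2 by the loading control. For each treatment, subtract the value without CDDO-Im from the value with it, and compare this induction with that in vehicle.

5. Titrate PP242 and Torin1 until Torin1 suppresses all three markers at least as strongly as PP242. Include Torin1 doses severalfold above where the bands disappear, since an empty lane can conceal residual activity. This helps distinguish the likely explanation for the HEK293T pattern, an unidentified second target of PP242, from the possibility that it suppresses 4E-BP1 phosphorylation and NRF2 translation more completely.

6. Interpret the outcome for NRF2 protein at four hours only. If PP242 alone blocks induction, report a probable off-target effect. If neither drug blocks it despite near-complete marker loss, report no detectable mTOR requirement under these conditions. If both block it as the markers fall, treat mTOR involvement as plausible and move on to genetic confirmation.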